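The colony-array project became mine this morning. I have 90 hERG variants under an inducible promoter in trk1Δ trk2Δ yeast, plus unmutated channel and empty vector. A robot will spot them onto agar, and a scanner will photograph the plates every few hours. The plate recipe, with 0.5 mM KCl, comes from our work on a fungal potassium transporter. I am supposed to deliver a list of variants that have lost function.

That 0.5 mM was chosen for an efficient transporter, and hERG is poorly suited to uptake. It opens on depolarisation, so it is probably mostly shut at yeast's roughly −200 mV. Full-length hERG needs about 5–10 mM KCl to rescue. On the inherited plates, I would expect to call every variant dead. I need potassium just below the level at which empty vector takes off.

First, I will pour inducing plates, buffered to pH 6.0 without potassium, with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. They must use the screen's own agar and nitrogen source, because contaminating potassium and ammonium can move the threshold.

Next, I will pregrow both controls with 100 mM KCl, wash them thoroughly, and spot replicates from suspensions at OD 0.05. I will image for four to five days at room temperature, and use 30°C only after verifying rescue there.

For each spot, I will take the early slope of ln(background-corrected signal) against time. Subtracting the empty-vector slope from the hERG slope gives the rescue. I want the concentration with the largest repeatable difference while empty vector barely grows. My placeholder is 7.5 mM. If neither control grows except on potassium-rich plates, I go up, and if both grow, I go down. Yeast with intact transporters cannot guide me, since it manages on traces.

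Then I will array the variants at that concentration and score them against both controls. A known inactive allele goes on every plate, because I cannot assume that the assay distinguishes variants. A duplicate array at 100 mM should grow evenly, and any laggard there suggests toxicity or a sick culture.

The window rests on codon-optimised, high-copy hERG in one background, and other labs have had mixed results. I will trust it on agar only once my own control plates separate.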